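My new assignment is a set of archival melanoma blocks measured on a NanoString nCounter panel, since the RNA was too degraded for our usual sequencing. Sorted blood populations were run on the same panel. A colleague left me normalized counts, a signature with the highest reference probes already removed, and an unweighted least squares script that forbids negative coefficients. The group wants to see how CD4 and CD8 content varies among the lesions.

Does counting probes change anything? The script still squares errors on a linear scale, and my two T cell profiles still resemble each other. A probe with modest counts in blood cells and massive counts in a lesion would have passed my colleague's filter. It could then steer the common T cell signal into one subset and starve the other.

So I'll begin with the Pearson correlation of CD4 and CD8 across lesions. If it's -0.3 or lower, I won't interpret it or add the columns together yet. I'll note which signature probe has the highest count in each lesion, drop all of those probes from every lesion and the reference, and rerun. I'll keep doing rounds until r climbs past -0.3, and hand over that last fit.

A panel has few probes to spare, so I need to watch what disappears. If I lose the discriminating markers, or r stays down, the group gets total T cells.

I'll log the discarded probes and the correlations before and after. Crossing a heuristic line that I aimed for proves nothing about accuracy, so I'll ask for CD4 and CD8 stains on adjacent sections.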